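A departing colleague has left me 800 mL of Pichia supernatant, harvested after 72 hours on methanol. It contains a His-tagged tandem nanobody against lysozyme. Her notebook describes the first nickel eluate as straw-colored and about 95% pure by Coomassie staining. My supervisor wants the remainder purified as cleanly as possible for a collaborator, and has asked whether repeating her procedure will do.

The word that stops me is "straw-colored." A nanobody has no visible chromophore, and her 95% only compares stained proteins. This is probably the pigment that attaches to proteins secreted by Pichia. My instinct would be more salt, but the color withstands 1 M NaCl. Charcoal could cost me most of the protein, and Triton X-100 will not shift it.

What I need is the zwitterionic detergent LDAO, applied while the nanobody is anchored. I will dialyze into PBS, bind to Ni-NTA and make every later solution in 20 mM Tris, 150 mM NaCl, pH 8.0. After 20 column volumes of 20 mM imidazole come 20 of 1% LDAO, then 30 of buffer only to flush the detergent. The protein comes off in 300 mM imidazole.

I expect little loss, but the wash has a short track record. Before committing the bottle, I will process two aliquots, one without LDAO, compare lysozyme binding and look for protein in the wash. At matched concentrations against an elution buffer blank, the treated sample should have lost all detectable absorbance between 350 and 500 nm.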